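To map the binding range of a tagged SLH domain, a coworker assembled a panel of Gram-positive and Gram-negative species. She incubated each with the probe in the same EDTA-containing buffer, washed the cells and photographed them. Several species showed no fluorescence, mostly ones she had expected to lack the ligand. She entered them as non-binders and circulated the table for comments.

Those entries should read "unresolved." EDTA releases lipopolysaccharide and disrupts S-layers, so it can take a ligand off either a Gram-negative or a Gram-positive cell. The resulting darkness is easiest to overlook where it was expected. She should repeat the staining with every culture divided into treated and untreated portions, and let intact, untreated cells define the native binding range. Species that label only without EDTA count as binders. A negative entry is justified when both portions of that strain remain dark.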